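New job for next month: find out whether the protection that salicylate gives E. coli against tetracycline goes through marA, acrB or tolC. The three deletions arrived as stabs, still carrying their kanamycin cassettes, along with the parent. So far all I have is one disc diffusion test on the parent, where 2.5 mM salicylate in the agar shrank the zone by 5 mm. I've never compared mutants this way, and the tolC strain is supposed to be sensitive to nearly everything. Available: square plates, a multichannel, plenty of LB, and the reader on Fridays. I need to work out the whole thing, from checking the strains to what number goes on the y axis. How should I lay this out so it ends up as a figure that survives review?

I'd measure each strain's tetracycline MIC with and without salicylate, and plot the log2 fold shift. Comparing each strain with itself over its own dose range deals with the sensitivity of tolC to tetracycline.

- In week one, streak the mutants on 25 to 50 µg/ml kanamycin and the parent on LB, confirm each deletion by PCR with a flanking and a cassette primer, and freeze stocks. The cassettes can stay, but leave kanamycin out of the assays.
- In week two, check growth on 0, 1, 2.5 and 5 mM sodium salicylate, and start with the highest dose that all four tolerate, ideally your 2.5 mM. Find rough MICs with twofold tetracycline steps from 0.03 to 16 µg/ml.
- For the real runs, pour square plates in roughly 1.4-fold steps around each MIC, since twofold steps could hide a partial effect. Use fresh tetracycline and keep the plates dark.
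- Grow cultures to mid-log, with salicylate for the last hour in the treated set. Spot about 10,000 cells of each strain per plate, including plates without tetracycline, and read after 18 to 20 hours at 37 °C. Define the MIC beforehand as the lowest dose without visible growth.
- Repeat from independent colonies on four days.
- If a mutant shows no protection, retest it beside the parent at 0.25, 0.5, 1, 2.5 and, if tolerated, 5 mM salicylate. Salicylate both induces defences and stresses cells, so a deletion might just move the protective dose, though that's only a possibility here. Reproducible protection at any dose means the gene isn't strictly required. If you test only one, report "no protection detected at that concentration".

Put strain on the x axis and log2 of (MIC with salicylate divided by MIC without) on the y axis, showing each day's point, the mean and its 95% confidence interval. Give the absolute MICs in a second panel. Compare each mutant's shift with the parent's by ANOVA with Dunnett's test, blocking by day.

Expect marA to lose only part of the protection, as salicylate also acts independently of it. A larger loss in tolC than acrB would suggest other TolC-dependent pumps. Reviewers will want any loss complemented from a low-copy plasmid, with an empty vector control, so start cloning early. If the shifts are too small to resolve, use Fridays for broth dose responses and plot IC50 shifts instead.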